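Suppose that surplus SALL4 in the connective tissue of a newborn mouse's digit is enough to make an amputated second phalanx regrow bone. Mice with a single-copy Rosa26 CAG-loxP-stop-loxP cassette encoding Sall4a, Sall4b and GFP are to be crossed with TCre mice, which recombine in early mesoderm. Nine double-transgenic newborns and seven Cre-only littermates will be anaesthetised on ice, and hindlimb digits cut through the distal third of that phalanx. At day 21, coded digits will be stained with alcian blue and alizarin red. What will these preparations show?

If this experiment gave a false negative despite correct genotypes and green limbs, the unseen step would be the production of SALL4 protein in the digit. The cassette is switched on in the early embryo, while the amputation comes nearly two weeks later, and GFP reports expression of the cassette without measuring SALL4 itself.

For that to hide regeneration, expression would have to fade, or the protein be cleared, across most of the stump's connective tissue. Cre, however, only has to act once. Removal of the stop sequence is permanent and inherited by daughter cells, after which CAG drives expression regardless of whether T is still active. A single copy at Rosa26 generally stays active after birth, and hindlimb connective tissue descends from the mesoderm that TCre marks. Endogenous SALL4 has largely declined by then, so even moderate output would be a surplus. Unusually fast protein turnover is possible, but nothing here points to it. Staining a spare newborn digit for SALL4 would cover that gap.

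A false positive could come from cutting too far distally, since the tip of the third phalanx regenerates naturally. That would require missing the intended bone and crossing a joint, repeatedly and mainly in one genotype. This is unlikely, and a retained joint and original terminal phalanx base would usually give it away in the preparations.

Given your supposition, I expect the double-transgenic digits to show regrowth at day 21, with alizarin red bone extending beyond the amputation plane, perhaps with some alcian blue cartilage where ossification is incomplete. The extent may vary among the nine animals, and regrowth need not include a new joint, third phalanx or nail. The seven Cre-only littermates should show healed, truncated second phalanges with blunt ends and at most a little callus.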